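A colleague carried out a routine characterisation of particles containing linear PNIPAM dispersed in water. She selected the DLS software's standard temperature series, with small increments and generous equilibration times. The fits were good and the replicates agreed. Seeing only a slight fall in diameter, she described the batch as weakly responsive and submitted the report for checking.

The conclusion is premature. Gradual heating can hide almost all the shrinkage of uncrosslinked PNIPAM particles, and generous equilibration in water does not restore it. Replicates heated alike simply share the effect.

She should measure at 25 °C, heat uninterrupted to 60 °C at about 10 °C/min or faster, and remeasure after roughly 30 seconds. After confirming recovery on cooling, she should report the percentage decrease in diameter with the achieved rate, weighting, medium and time since heating. Her original series remains useful for locating the transition.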